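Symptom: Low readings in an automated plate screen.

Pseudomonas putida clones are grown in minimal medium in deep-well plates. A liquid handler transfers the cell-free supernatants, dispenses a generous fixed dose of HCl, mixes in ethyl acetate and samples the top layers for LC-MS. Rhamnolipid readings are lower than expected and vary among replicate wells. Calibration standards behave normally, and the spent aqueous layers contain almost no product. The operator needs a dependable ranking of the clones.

Most people first program a second extraction of the aqueous layer. That cannot help, because the water is already depleted. Suspect an interphase, a band between the liquids that is easily hidden inside a plate. It probably consists of proteins and peptides, can survive centrifugation and may hold half or more of the product. Both excess and insufficient acid encourage it, so the fixed acid dose is the main thing to change.

1. Keep using minimal medium, and reserve some untreated supernatant from the wells you will check.
2. Titrate spare supernatant with HCl to find the dose that gives pH 3.0. Verify wells with a microelectrode, because cultures can need different doses. Bring any overshoot back with NaOH before dispensing solvent.
3. Add one part ethyl acetate to five parts sample, such as 200 µL to 1 mL. Apply a solvent-resistant seal and shake for 30 minutes at room temperature. Start at about 250 rpm and confirm that the wells actually mix.
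4. Spin the plate. Use matching extractions in clear vials to view the boundary and measure both liquid volumes, since a substantial share of the solvent dissolves in the water.
5. Aspirate only clear upper liquid. Retain any band until the product is accounted for. A fresh solvent wash of it is sensible but unproven.
6. Assay the untreated sample and both layers with suitably matched standards. Multiply concentrations by volumes to get starting mass S, aqueous mass A and organic mass O. Judge the run by recovery, O/S. Subtract this from removal, (S − A)/S, to estimate the trapped fraction.

Support for pH 3 is narrow, and trapping is inferred from missing mass. For new strains or media, or a lingering band, run triplicates at pH 2, 3, 4 and 5. Adopt the setting with the best organic recovery and cleanest boundary before ranking clones. In peptide-rich media, changing pH may not be enough.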